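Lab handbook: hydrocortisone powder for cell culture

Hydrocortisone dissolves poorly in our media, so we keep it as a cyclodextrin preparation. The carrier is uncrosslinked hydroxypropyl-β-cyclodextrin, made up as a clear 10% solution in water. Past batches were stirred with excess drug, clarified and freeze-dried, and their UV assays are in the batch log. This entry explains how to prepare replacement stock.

1. Confirm the carrier on the label. Insoluble, crosslinked networks can load poorly from water and may benefit from an ethanol soak. This cyclodextrin dissolves and carries the drug into solution, so water remains appropriate.
2. Stir excess hydrocortisone in the carrier solution until the dissolved concentration stops rising, since water promotes cavity binding.
3. Filter and keep the liquid, because it contains the complex. The residue is surplus drug.
4. Freeze-dry the filtrate and assay it. Record drug per total powder mass so that users can weigh out doses.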